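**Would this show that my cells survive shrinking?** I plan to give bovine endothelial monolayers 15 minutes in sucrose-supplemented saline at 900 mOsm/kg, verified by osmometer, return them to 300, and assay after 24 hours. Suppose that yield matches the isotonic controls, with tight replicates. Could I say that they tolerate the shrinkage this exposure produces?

**Best answer:** A lone substance is supplying the physical stress here, which often makes interpretation difficult, because damage could come from either the stress or the substance. Sucrose can indeed be harsher to endothelial monolayers than nominally equal NaCl, and so understate their tolerance. Results vary by lab, so check with matched series if you ever want to locate the actual limit.

But that ambiguity needs some damage to explain, and your supposed outcome has none. Sucrose stays essentially outside the cells over this period, so they will have shrunk. Any additional injury could only have lowered the yield, and could not have turned a failure into a pass. Go ahead with sucrose alone, and if yield is preserved, report that the cells tolerate the shrinkage from 15 minutes in this solution.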